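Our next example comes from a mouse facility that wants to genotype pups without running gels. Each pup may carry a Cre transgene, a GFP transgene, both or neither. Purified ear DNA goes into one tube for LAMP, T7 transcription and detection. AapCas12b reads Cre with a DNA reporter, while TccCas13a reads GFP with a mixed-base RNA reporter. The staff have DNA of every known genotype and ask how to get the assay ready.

Which reference sample matters most? It is the mouse with Cre alone. Put plenty of that target into the whole mixture and compare the RNA channel with a no-target reaction. You probably learned that Cas12 enzymes cut DNA, but activated AapCas12b also attacks many RNA reporters, including this one. Your Cre-only pup could be labeled a double carrier while every water control looks perfect, because water activates nothing.

Some groups have combined these enzymes without apparent trouble, and nobody knows why results differ. Let your own tube decide. A flat RNA channel means you may keep TccCas13a for GFP.

If the channel climbs, use the fact that AapCas12b spares poly(U). Detect GFP with HheCas13a, which prefers that reporter, and give AapCas12b a poly(T) DNA reporter. Screen primers and guides to confirm that HheCas13a works in your single tube, since sometimes it does not. Save TccCas13a for an internal control at most. Then run all four genotypes, and insist that abundant Cre alone gives only background in the channel assigned to GFP.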